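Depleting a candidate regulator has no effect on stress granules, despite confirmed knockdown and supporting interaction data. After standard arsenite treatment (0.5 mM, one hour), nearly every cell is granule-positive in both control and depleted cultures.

The assay is most likely saturated. An hour of 0.5 mM arsenite pushes cells so far past the assembly threshold that even those missing a real regulator can still make granules. This result suggests your candidate isn't essential under strong stress, but says little about whether it affects sensitivity, speed or recovery.

Start with the images you already have. Measure granule number, size and the fraction of marker signal in granules per cell, all of which can change while the percentage of positive cells stays put.

Then compare control and depleted cells at 0, 50, 100, 200 and 500 µM for an hour, looking for a shift in the dose that makes half the cells positive. Add a time course at 500 µM, fixing at 10, 20 and 30 minutes. For disassembly, wash out after the standard treatment and fix at one, two and three hours. Match cell density, score automatically or blind, and repeat the informative conditions three times. Include a partial defect as a positive control, such as UBAP2L knockdown, so that a negative result means something.

If the curves overlap, the next possibility is that residual protein or a paralog is enough. Make sure the knockdown was confirmed at the protein level, then try a CRISPR knockout pool or codepletion. The role could also be specific to another stress. Arsenite acts through HRI and eIF2α phosphorylation, so 0.4 M sorbitol or an eIF4A inhibitor such as hippuristanol would test a different route.

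Should a difference appear, confirm it with a second siRNA or rescue, and check phospho-eIF2α and puromycin incorporation to separate altered stress signaling from altered assembly. If everything stays flat while the positive control shifts, I would accept the negative. Many proteins bind granule components without controlling granule formation, and the interaction may matter for something else, such as the fate of particular mRNAs.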